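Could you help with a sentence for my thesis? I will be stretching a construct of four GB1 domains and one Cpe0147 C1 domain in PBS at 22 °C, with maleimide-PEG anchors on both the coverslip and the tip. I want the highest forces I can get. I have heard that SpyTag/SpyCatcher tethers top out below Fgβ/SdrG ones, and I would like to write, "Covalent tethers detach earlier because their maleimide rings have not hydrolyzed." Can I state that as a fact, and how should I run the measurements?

A hasty write-up would turn one possible cause into an established one. You can state the effect: in bench experience, covalent pickup on these anchors reaches a lower maximum than Fgβ/SdrG, which exceeds 2 nN. Give no size for the gap, and mention that the polyprotein and tip protein also differ, so either could contribute.

Stretching can trigger ring hydrolysis, and hydrolysis does strengthen the adduct. The uncertain step is whether covalent tethers lose out because they are pulled only once, while reversible handles let anchors be loaded repeatedly. Another link might fail first, or single-use pickup might yield fewer tethers and hence a lower maximum. I would write, "Weak, unhydrolyzed anchors are one possible contributor."

For your measurements, use Fgβ/SdrG. Start at 1.6 μm/s and let a pilot set the force range. Keep single tethers with four GB1 steps of about 18 nm. Report the loading rate as retraction speed multiplied by the slope of force against piezo displacement just before rupture. If C1 stays folded, claim stability only as far as those tethers went.

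Should a later chapter require covalent pickup at high force, hydrolysis is the first fix to try. Take one construct and one surface batch. Leave some anchors untreated, and hydrolyze the others at both ends in mildly alkaline buffer after conjugation. Match the loading rates, gather similar numbers of events, and compare medians and upper percentiles, because maxima grow with sample size. Adopt the treatment if forces rise and the protein stays intact, remembering that pH 9 can damage intramolecular ester bonds. Otherwise, confirm that hydrolysis occurred and look for another weak link.

For the present work, pull with the reversible handle and describe the anchor explanation as a possibility.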